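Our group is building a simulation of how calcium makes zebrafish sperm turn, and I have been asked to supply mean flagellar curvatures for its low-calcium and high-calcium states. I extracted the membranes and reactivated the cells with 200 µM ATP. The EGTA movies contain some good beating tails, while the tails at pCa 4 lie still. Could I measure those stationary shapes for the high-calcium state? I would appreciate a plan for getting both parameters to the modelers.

A stationary shape cannot stand in for the average of a beat, and you can probably get beating in calcium by lowering ATP. Raising ATP buys speed at the cost of how many sperm reactivate. That cost is greatest in high calcium, where 150–200 µM can stop them all even though some continue in EGTA. Your movies therefore do not show that calcium alone causes arrest.

Begin with fresh sperm and a base containing 30 mM HEPES-NaOH (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40. Extract in 20 volumes of base plus 0.1 mM EGTA, store on ice, and finish within the hour. Restart the cells in 10 volumes of base with **50 µM ATP and 50 µM ADP**, plus either 0.1 mM EGTA or 0.1 mM CaCl₂. The ADP makes beat frequency more uniform.

Next, compare this with 100, 150 and 200 µM ATP in both solutions, leaving ADP unchanged. Little evidence fixes the upper limit, so you need to locate it yourself. Tally the share of cells moving independently of their frequency. Keep the concentration at which the most cells beat steadily in calcium, and remake both sets of movies with it so that the two model states differ only in calcium.

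For the parameters, film at roughly 100 frames per second, choosing sperm anchored by the head with the tail free. Trace a minimum of five frames over a full beat, pool the tangent angles, and fit θ(s) = κs + b, where s is arc length. The magnitude |κ| estimates the mean curvature you need. It should be small in EGTA and larger in calcium. Residuals should swing evenly about the line, and if they are lopsided, supply separate curvatures for separate regions.

Send the modelers the fraction beating too. Tell them to take frequencies from intact sperm, because these preparations beat much more slowly.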